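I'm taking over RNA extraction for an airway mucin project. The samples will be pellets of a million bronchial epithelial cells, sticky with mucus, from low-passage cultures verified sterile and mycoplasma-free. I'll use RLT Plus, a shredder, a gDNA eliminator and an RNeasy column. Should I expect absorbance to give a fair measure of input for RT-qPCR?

Mucus might clog the columns, but the shredder is there to reduce viscosity. The other thing to ask of any cleanup is whether its target will be exposed, since material locked in a tough shell can slip past. Sputum pellets, which look much like mine, yield RNA containing bacterial DNA, probably because their bacteria resist lysis. They need 5 minutes of vortexing with 0.5–1.0 mm ceramic beads before the eliminator, or else repeated DNase at the RNA's expense.

That requires bacteria, and these cultures have none. The buffer opens epithelial cells readily, so their DNA will be available to the column. I expect a fair absorbance reading, and I'll shred, run the kit and set my inputs as written, without beads.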